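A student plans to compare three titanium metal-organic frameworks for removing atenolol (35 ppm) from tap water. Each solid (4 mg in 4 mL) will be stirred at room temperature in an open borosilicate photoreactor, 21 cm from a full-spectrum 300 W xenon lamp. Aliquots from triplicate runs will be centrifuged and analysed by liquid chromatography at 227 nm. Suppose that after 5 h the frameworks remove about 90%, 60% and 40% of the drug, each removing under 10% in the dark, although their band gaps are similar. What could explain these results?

I'll start with what the detector sees. The 227 nm peak measures intact atenolol left in solution, so adsorption or any chemical change counts as removal. Dark losses below 10% make simple adsorption a minor contributor.

What would I see if none of the solids were a photocatalyst? The lamp might destroy the drug directly, but atenolol absorbs mainly near 225 and 275 nm and hardly at all above 300 nm. Borosilicate blocks most of the shorter wavelengths, and although some could enter through the open top, the suspended solid would screen them. Photolysis would also be broadly similar in all three vessels, so it could hardly create a 50-point spread. I expect it to be small, and an illuminated tap-water blank would measure it.

Could something hide removal instead? Leached aromatic linker absorbs at 227 nm, but it would have to co-elute with atenolol, which is unlikely with a reasonable separation. Evaporation would concentrate the drug, but similarly across runs, leaving the order intact.

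I therefore read the results as real differences in photocatalytic activity. Assuming first-order decay, the rate constants are roughly 0.46, 0.18 and 0.10 per hour. A band gap only sets which photons can be absorbed. The frameworks can still differ in band-edge positions, charge separation and lifetime, accessible titanium sites, pore access, particle size and stability in tap water. My leading explanation is that the best one delivers more charges to its surface to form oxidants near the drug. Scavenger and photocurrent measurements would test that, while claiming mineralisation would require organic carbon analysis.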